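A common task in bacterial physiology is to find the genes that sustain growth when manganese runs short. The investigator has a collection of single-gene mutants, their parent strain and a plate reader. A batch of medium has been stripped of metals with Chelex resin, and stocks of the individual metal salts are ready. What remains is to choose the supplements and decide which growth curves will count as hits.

It is tempting to restore everything except manganese. However, as little as 1 µM iron can rescue a mutant that copes badly with manganese scarcity, so the supplement can erase the hit. Many enzymes accept either metal, which is a plausible but untested explanation.

Leave out manganese, iron and zinc together. Supplement Chelex-treated RPMI containing 1% casamino acids with only 1 mM MgCl₂ and 100 µM CaCl₂. Preculture overnight in this base, then dilute 1:100 into five conditions: base alone, base with each of the three metals separately at 1 µM, and base with all three.

Before the plateau, divide each mutant's blank-corrected optical density by the parent's in the same condition. A candidate has a ratio below one in the base that moves toward one with manganese. Keep it even if iron also helps. Evidence for masking rests on one gene in one species, so let the iron wells show whether it occurs in yours.

Since the base lacks several metals, establish specificity independently. For example, check whether the defect worsens without the manganese importers, comparing against the importer-deficient parent.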